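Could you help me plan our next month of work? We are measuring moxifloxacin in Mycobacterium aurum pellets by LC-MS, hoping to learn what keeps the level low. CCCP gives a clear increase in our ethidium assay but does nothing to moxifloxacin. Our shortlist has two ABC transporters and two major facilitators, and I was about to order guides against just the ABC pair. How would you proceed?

Order guides against all four. Your ethidium response does not guarantee that CCCP would reveal proton-driven moxifloxacin export, although evidence on such failures is limited. Induce knockdown for 18–24 hours, then treat half of each culture with 4% paraformaldehyde for one hour to halt pumping. Measure moxifloxacin and calculate the depleted-to-undepleted ratio within each condition. An increase confined to living cells favors efflux, whereas one that survives fixation favors an envelope defect. Follow up with guide-resistant active and transport-dead copies, expressed comparably. If only the active copy brings moxifloxacin down, the effect requires the transporter's activity.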